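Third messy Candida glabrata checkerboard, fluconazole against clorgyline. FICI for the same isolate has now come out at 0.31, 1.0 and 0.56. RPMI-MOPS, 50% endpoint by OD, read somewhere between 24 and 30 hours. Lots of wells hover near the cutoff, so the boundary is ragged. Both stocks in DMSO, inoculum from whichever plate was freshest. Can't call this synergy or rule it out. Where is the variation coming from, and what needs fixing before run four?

My best bet is the endpoint. Fluconazole inhibition tails off gradually, so small changes in growth flip wells across 50%, and a one-dilution shift for each drug can double the FICI. Your variable timing and inoculum feed straight into that.

Before run four, I would fix these:

- Read at 24 hours every time. Resuspend the cells consistently, subtract blanks and average several growth controls, since they set the cutoff.
- Use a 24-hour subculture from frozen stock and confirm the inoculum by plating (EUCAST uses 0.5 to 2.5 × 10⁵ CFU/mL with 2% glucose). Avoid small colonies, as petites often overexpress efflux pumps.
- Keep DMSO identical in every well, at 1% or less, since combination wells otherwise get extra. Use single-use drug aliquots.
- Limit evaporation with a humid box, and don't stack plates.

First, compare the single-drug MICs across your existing runs. If they drift with control OD, suspect timing or inoculum, whereas isolated jumps suggest pipetting or settling. Also check that clorgyline alone reached 50% inhibition, because an off-scale MIC makes the FICI only a bound.

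Then run duplicate plates on three days, choosing your FICI rule beforehand. If the boundary stays ragged, analyse the full OD surface with a Loewe or Bliss model, and confirm a few concentration pairs by time-kill.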